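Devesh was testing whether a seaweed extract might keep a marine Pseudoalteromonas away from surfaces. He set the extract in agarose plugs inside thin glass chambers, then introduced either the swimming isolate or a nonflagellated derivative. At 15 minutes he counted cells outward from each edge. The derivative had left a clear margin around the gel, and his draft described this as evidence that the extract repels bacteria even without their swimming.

That margin could appear with no extract at all. When suspension is added around a set plug, it probably leaves a thin layer of cell-free liquid undisturbed. Swimmers cross tens of micrometers in seconds, whereas diffusing non-swimmers can take an hour or more. An empty band followed by a plateau is therefore an expected profile for the derivative. It neither demonstrates repulsion nor provides a usable baseline.

Devesh should compare the swimming isolate around extract plugs with the same isolate around plain seawater plugs, both at 15 minutes. He should count in 10 µm bands from the actual gel edge, scale each profile to its distant plateau, and divide extract by plain. Values consistently below one near the gel would support avoidance, provided the cells still swim normally there.

This explanation is a proposal from limited evidence in E. coli, so he should test it with a plain plug. A margin that appears at once, also excludes inert cell-sized beads, and is entered by swimmers points to loading.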